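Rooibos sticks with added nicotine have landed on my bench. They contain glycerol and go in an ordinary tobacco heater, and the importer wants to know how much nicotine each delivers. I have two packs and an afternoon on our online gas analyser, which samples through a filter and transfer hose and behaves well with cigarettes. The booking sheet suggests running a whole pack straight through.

I must start with a clean hose and filter and count the very first sticks, stopping before nicotine falls or begins trailing acetaldehyde. Then I'll clean, repeat and average the short runs. With heated tobacco, growing deposits can hold nicotine back, so waiting for a settled reading risks a low answer, however well cigarettes behave. Rooibos aerosol could plausibly do likewise, but I don't know that it does. Plotting yield and peak delay over ten sticks will tell me where to stop. If timing and recovery hold steady, I can keep them all.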